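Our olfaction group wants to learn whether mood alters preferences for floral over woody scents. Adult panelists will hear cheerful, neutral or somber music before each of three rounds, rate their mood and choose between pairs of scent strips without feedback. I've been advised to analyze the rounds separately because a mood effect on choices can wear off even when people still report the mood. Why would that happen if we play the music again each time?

The cause is unsettled. New stimuli may attract more attention, giving mood more influence early on, or repeated choices may settle people into a fixed rule. Either would let someone feel sad without choosing any differently.

The fading itself is established in mostly young adults doing compound generalization without feedback. Repeated film clips keep moving their ratings while the effect on choices shrinks, and pooling three blocks loses roughly a third to a half of the initial effect. With music and scents, treat persistence as something to measure.

Code cheerful, neutral and somber as 1, 0 and −1, and rounds as 0, 1 and 2. Fit a mixed-effects logistic regression of floral choices on group, round and their interaction. The group coefficient estimates the opening effect and the interaction estimates its change.

Plot the choice differences by round in your pilot, keeping an even schedule if they are stable with adequate precision. If they fall, as they do with films, report the first-round effect and pilot the untested option of concentrating critical pairs in round one against your even schedule.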